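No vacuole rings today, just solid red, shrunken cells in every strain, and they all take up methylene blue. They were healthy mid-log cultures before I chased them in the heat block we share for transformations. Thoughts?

The cells are dead, and most likely the heat block cooked them. Methylene blue staining indicates loss of viability, and FM4-64 floods the internal membranes once the plasma membrane fails. A shared block may have been left at 95°C for denaturing carrier DNA, or still been cooling from it. A short spell at 42°C would not normally kill everything.

Check the block with a thermometer in a tube of water, and ask who used it last, since a normal reading now won't clear it. Then start again from fresh cultures and chase in a few millilitres of YPD in a 30°C shaker for 45 to 60 minutes. Today's samples can't be rescued, but your strains should be fine.

On the repeat, test a drop with methylene blue before the dye, after washing and after the chase. If cells still die, that identifies the step. Replace the solution used there, and check that DMSO is at about 1% or less.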